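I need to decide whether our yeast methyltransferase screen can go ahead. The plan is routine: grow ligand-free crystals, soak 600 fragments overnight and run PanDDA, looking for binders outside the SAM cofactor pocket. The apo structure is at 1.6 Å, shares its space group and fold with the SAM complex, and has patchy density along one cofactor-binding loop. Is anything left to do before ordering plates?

We'd be collecting exceptions from hundreds of samples with no idea how many appear when nothing has happened. Even infrequent false calls can then exceed the true ones. I'm reminded of plant genotyping, where a caller can conjure variants out of the mass of invariant sites despite a strict cutoff, probably because it disregards base qualities.

My invariant sites are the crystals with nothing bound, and the patchy loop could make each look different. I'd get too many events and might overlook real binders. This happens with cofactor-free NAD enzyme crystals, though for our protein it's only a suspicion.

I won't approve apo crystals on resolution and fold alone. Since we don't need the cofactor pocket, I'll default to co-crystallizing with saturating SAM, keeping the free concentration above twenty times Kd for over 95% occupancy. Then I'll pilot about 40 solvent-only crystals of each form. If I'm right, events should recur on the apo loop and subside with SAM bound.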